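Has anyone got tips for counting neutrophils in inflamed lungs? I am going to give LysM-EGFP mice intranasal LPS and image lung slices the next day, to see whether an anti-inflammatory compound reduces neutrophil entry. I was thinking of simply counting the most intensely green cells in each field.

Test that shortcut first. In this strain's spleen, established Listeria infection makes the normally dimmer monocytes indistinguishable from neutrophils by EGFP. Whether LPS does that in lung needs checking.

Stain lung cells from roughly three mice per condition, including unchallenged controls, for viability, CD11b, Ly6C and Ly6G (1A8). Gate both subsets by antibody and overlay their EGFP at matching, unsaturated settings. If they separate throughout, choose a cutoff and verify it in slices. Otherwise, green counts mean myelomonocytic cells, so add a Ly6G label to judge your compound.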